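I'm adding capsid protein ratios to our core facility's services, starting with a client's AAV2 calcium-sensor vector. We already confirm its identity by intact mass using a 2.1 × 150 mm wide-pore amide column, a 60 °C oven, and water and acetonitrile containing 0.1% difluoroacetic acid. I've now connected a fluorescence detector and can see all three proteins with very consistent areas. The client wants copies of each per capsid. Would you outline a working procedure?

Lower the oven to about 25 °C for the fluorescence measurement. Your identity assay works at 60 °C because the spectrometer tells coeluting proteins apart by mass. Fluorescence cannot do that. Heating weakens retention on the amide phase until VP1 spills into the VP2 window, leaving their apparent ratio as little as half its value on a cool column. VP2 can even appear to outnumber VP1 when a cool run shows the reverse, all while you see three consistent peaks.

1. **Set up the cool run.** Use 85% acetonitrile for loading, followed by a 21-minute ramp from 64.5% to 58.5% at 0.1 mL/min. Extend acquisition if needed, because cooling delays elution.
2. **Assign the peaks.** VP3 leads, VP1 follows, and VP2 comes last. Give any small feature between VP3 and VP1 its own window, since it likely holds modified VP3.
3. **Verify the temperature.** Inject the client's sample at 25, 45 and 60 °C, and select on VP1/VP2 resolution. Examine recovery and follow with blanks for carryover. VP2 gaining what VP1 loses is the sign of overlap, and a stable VP3 value offers no reassurance.
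4. **Convert the areas.** Use copies = 60 × (Aᵢ/Wᵢ) / Σ(Aⱼ/Wⱼ), where A denotes fluorescence area and W the number of tryptophans. This takes roughly 20% off the raw VP1:VP2 ratio, but it corrects only detector response and needs resolved peaks.
5. **Compare with your spectrometer.** Deconvolute the spectra, total the extracted ion areas of each protein's proteoforms, and scale to 60 subunits.
6. **Write the report.** Give estimated copies and state the temperature. Combine VP1 and VP2 whenever they remain overlapped and lack independent confirmation.

Avoid promising absolute composition, as even the mass-based ratio can drift with heating. The basis for 25 °C is also slim, so repeat step 3 for each new serotype or column, and do not carry the setting into your reversed-phase methods.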